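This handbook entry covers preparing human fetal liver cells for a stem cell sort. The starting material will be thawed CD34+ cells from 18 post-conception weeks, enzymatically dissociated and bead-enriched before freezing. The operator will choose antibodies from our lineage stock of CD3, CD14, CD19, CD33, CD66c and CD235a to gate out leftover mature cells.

1. Leave CD33 and CD66c out of the dump channel. Both are broadly expressed on these CD34+ cells, so either would discard much of your sample, possibly including stem cells.
2. Give each its own channel, because pooling hides which antibody removes which cells.
3. Select live CD34+CD38−CD45RA−CD90+CD49f+ singlets regardless of either marker, since staining alone cannot establish myeloid commitment.
4. Keep this default unless you have measured negligible loss from that gate, confirmed it in another donor and checked recovery after a small trial depletion.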